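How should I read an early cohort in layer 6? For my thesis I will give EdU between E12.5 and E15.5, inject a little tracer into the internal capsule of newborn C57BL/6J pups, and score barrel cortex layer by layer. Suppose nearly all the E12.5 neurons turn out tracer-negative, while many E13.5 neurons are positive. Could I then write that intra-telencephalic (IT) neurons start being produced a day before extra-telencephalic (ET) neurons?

No. You should expect that pattern from the tracing itself. Small capsule injections chiefly reach E13.5-born neurons and leave essentially the whole, smaller E12.5 group blank. Tracing from the callosum leaves it blank too. These could be non-IT layer 6 cells, or they could be IT or local neurons with no crossing axon, and assigning them to either class could bias your answer.

Make the claim rest on neurons with a visible tracer. For IT cells I would fill the callosum, which is workable even though better accuracy than exclusion hasn't been demonstrated.

Keep your range of dates, with plug morning as E0.5 and one 50 mg/kg intraperitoneal EdU injection per dam. When the pups are five days old, inject 0.5% fluorescent cholera toxin B subunit at 1.0 and 1.4 mm posterior to bregma, 0.5 mm from the midline. Each site gets 460 nl, spread through depths of 1.05–1.35 mm at 9.2 nl per second or less. Practice first, checking at two hours that the dye stays within the tract. Your capsule injection is 27.6 nl of a different color on the opposite side, where you will score.

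Since you care about layer 6, don't postpone the fill. Expect about 30% of its neurons to label with injection by day 5, and about 10% at maturity. Axon pruning is the likely reason, although differences in transport time and injection settings could contribute.

Perfuse on day 10 and discard weak fills. A good one marks most neurons in the upper layers and 5A, and roughly 30% in 5B and 6, with hardly any carrying both colors. Within each layer and tracer, divide each date's traced EdU-positive neurons per section by the sum for all dates. Expect an ET peak at E13.5 and overlapping, generally later, deep callosal births.

If the thesis hinges on the blank cells, stain for NeuN, TLE4 and CTIP2. If most carry the latter two markers, call them presumptive ET and try tracing from thalamus. Otherwise, write them up as unclassified and drop the claim that they put IT first.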